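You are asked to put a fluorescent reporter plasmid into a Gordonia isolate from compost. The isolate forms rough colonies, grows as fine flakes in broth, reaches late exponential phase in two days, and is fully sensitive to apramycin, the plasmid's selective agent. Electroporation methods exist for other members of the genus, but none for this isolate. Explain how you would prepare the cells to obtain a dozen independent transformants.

Model answer: Natural drug resistance is the obvious hazard with an environmental isolate, but this one is sensitive.

The flakes matter more, since they show that the cells already tend to cohere before a treatment that must reach each of them. Handling that increases cohesion probably keeps DNA away from buried cells and makes the electric field uneven across them. A method from a relative gives no assurance on this point.

Copying the customary ice-cold washes might therefore yield almost nothing, and the isolate could be wrongly written off as untransformable.

In another soil actinomycete, Nocardia cholesterolicum, cold washing can cause heavy clumping and poor yields, and room-temperature washing improves both. That rests on one strain and is only grounds for suspicion in Gordonia, so I would let dispersion decide. I would split a culture and wash each half three times in water and once in 10% glycerol, one half cold and the other at room temperature. After matching densities and chilling both equally, I would compare them under the microscope and pulse them identically. If the suspicion is right, the warmer half should show fewer clumps and more colonies per microgram. I would repeat with independent cultures, keeping cold washes if they leave the cells dispersed and transforming well.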